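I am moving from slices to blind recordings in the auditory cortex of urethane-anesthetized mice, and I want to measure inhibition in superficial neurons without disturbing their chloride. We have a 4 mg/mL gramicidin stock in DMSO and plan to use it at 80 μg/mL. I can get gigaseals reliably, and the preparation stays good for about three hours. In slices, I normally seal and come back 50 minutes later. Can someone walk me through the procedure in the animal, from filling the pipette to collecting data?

The biggest change is to give each seal only 10 minutes. With the mixture below, series resistance (Rs) in a good patch drops about twentyfold in that time. Patches still over 100 MΩ reportedly never become usable, so your habit would lose 40 minutes on each one.

1. Just before recording, warm your internal (141 mM KCl, 9 mM NaCl, 10 mM HEPES) to 37 °C. Add stock to 80 μg/mL, vortex for 40 seconds, sonicate for 20 seconds, and back-fill.
2. Start a clock when the gigaseal forms. Deliver −10 mV steps and note Rs every 30–60 seconds.
3. Use Rs (MΩ) = 10 / peak transient (nA). Calculate it from both the measured peak and an exponential fit extrapolated to step onset, then average the two.
4. Record once Rs settles below 100 MΩ. If it is above that at 10 minutes, try another cell with a new pipette, even if it is slowly drifting down.
5. Keep online Rs compensation off, since large current fluctuations in vivo can promote rupture. Correct afterward with Vm = Vcommand − 0.9 × I × Rs.
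6. Watch the GABA-A reversal potential, which should be somewhere near −80 mV under urethane. A sudden, sustained move toward 0 mV signals rupture, whereas rapidly improving access alone does not. Break in deliberately at the end to confirm that the shift appears.

The cutoff comes from a small amount of experience in one laboratory, and less gramicidin, a gramicidin-free tip, cooler tissue, or another cell type may need more time. Check it by plotting Rs over time for your first attempts, failures included. If most fail, remake the solution before you wait longer. If the good ones bunch up near 10 minutes, stay with a few slow patches, and lengthen the limit only if they deliver usable data.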